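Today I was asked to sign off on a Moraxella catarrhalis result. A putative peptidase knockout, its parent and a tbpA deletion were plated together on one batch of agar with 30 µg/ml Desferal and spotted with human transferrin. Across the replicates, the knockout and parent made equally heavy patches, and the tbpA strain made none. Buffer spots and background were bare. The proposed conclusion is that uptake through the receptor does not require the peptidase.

Normal growth of a knockout misleads when chelation is mild enough for cells to feed at the transferrin spot without their receptor. If that were happening here, the tbpA strain would have formed a patch. It formed none on the same agar with the same protein, while the parent grew well, so these patches reflect receptor-mediated uptake. I can read the comparison at face value. I will approve the conclusion that the peptidase is not required under these conditions and make sure the figure shows all three strains.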